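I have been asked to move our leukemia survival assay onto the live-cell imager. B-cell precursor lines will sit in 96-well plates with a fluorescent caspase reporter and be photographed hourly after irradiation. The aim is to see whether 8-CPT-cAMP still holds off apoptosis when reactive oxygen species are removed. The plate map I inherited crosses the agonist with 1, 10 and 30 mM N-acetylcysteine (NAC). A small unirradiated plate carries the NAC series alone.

The imager will count apoptosis whatever causes it, and NAC with 8-CPT-cAMP is itself a cause in these cells. At the top dose I should expect most of them to die within a day, radiation or not. I could get a convincing dose response that says nothing about oxidants, while the NAC-only plate looked reassuring. I cannot assume that 1 mM is safe, either, because that has not been established.

I will substitute 100 μM ascorbate, which removes oxidants without this killing, and add it an hour before the agonist. My unirradiated plate must mirror the irradiated one: vehicle, scavenger, agonist and the two together. If its combination curve climbs clearly above the single-agent curves, I change scavengers. Subtracting curves would not recover the answer.

I also need total cell counts, so that I can calculate radiation killing as one minus the ratio of irradiated to matched unirradiated viable fractions. Sister wells will get CellROX Green at two hours. Only if oxidants and the agonist's benefit both decline will I pursue dependence with a second compatible scavenger.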